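A stimulus adjusted to the most responsive subjects can turn a difference between more and less into an apparent difference between all and none.

Neuroscientists label scattered neurons by diluting a driver vector that activates a fluorescent partner. Cerebellar Purkinje cells need far more driver than hippocampal cells, probably because the switch trips less readily in them. At the hippocampal dilution, they can be infected yet invisible.

Likewise, a small pressure difference usually damps the beating of short rat mesenteric lymph vessels, while longer pieces carry on unchanged. Their lining is healthy, but added resistance probably keeps the drag of the fluid below what it can sense.

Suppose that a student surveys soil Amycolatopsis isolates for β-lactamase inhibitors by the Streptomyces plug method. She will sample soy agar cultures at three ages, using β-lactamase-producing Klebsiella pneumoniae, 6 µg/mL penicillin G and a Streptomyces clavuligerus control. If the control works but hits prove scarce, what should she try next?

She too has inherited a setting from a responsive subject, and may be working beneath her own subjects' thresholds. Weak producers would resemble the dark neurons and long vessels, and be wrongly written off. The match is imperfect, because the adjustment is made to the detector rather than the organism under study. More penicillin probably makes partial enzyme inhibition sufficient to stop the lawn.

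Among Streptomyces, activity overlooked at 6 µg/mL can be obvious at 60, a blind spot that no strong control reveals. Whether Amycolatopsis behaves similarly needs checking. She should retest the negatives side by side at 0, 6 and 60 µg/mL, verifying even growth at 60 and no clearing around sterile plugs. If the low dose is concealing producers, they should give zones at 60 while the penicillin-free lawn stays intact.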